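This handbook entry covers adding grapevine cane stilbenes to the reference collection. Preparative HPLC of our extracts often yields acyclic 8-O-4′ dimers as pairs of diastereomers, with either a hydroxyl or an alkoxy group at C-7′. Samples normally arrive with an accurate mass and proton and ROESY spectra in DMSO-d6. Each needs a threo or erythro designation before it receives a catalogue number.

1. Compare C-7′ and C-8′ across the pair under identical conditions, and provisionally enter threo where both are downfield, normally by 0.5–1 ppm. The submitted spectra cannot decide, because ROE patterns are uninformative and both isomers couple at around 6 Hz in DMSO-d6, even as ethers.

2. Verify both carbon identities with HSQC and HMBC, and pair only samples with the same C-7′ substituent. C-7′ lies upfield of C-8′ in alcohols, but the order reverses in ethers.

3. Rerun at least one pair, preferably alcohols, in acetone-d6, because the carbon differences are slight. Look for roughly 7 Hz in threo and 6 Hz in erythro. Use the H-8′ doublet, which escapes hydroxyl splitting. This check is untested for ethers, so try a known ether pair before relying on it for them.

4. Match solvents when consulting the literature, since a solvent change can shift these carbons more than configuration does.

5. Flag lone isomers and conflicting results as tentative, because the designation depends on two comparisons agreeing. Catalogue relative configuration only.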